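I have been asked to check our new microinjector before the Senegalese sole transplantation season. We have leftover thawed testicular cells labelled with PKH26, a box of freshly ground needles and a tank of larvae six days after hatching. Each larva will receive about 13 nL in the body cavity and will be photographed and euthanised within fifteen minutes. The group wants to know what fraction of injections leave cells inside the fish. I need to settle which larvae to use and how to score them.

The share of sole larvae that take donor cells into the gonadal region depends strongly on their stage at injection. If I were scoring incorporation three weeks later, I would wait for metamorphosis to begin, at about day 10 and 5.2 mm at 22 °C. Using larvae as young as ours could cost more than half the positives.

These fish, however, will be photographed and euthanised within fifteen minutes. No cell has to migrate or settle in a gonad for an injection to count. I am only measuring delivery, so the gonad's readiness has no bearing on the answer, and neither does survival over the following week.

I will use the larvae we have. I will calibrate the drop volume, anaesthetise them for one minute in 75 mg/L MS-222 in seawater, inject them and take the photographs. A few uninjected siblings will show me the background fluorescence. For each needle, I will report the number with labelled cells inside the cavity divided by the number injected, noting any leaks or blockages.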